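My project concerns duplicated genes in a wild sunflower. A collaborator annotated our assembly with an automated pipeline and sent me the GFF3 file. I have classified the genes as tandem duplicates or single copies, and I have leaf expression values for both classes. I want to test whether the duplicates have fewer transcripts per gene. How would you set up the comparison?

Automated annotations sometimes retain only a set number of transcripts per gene, so their largest count can be a minimum for the genes that reach it. A simple average then shortchanges the isoform-rich class and usually narrows the difference.

I cannot tell whether your file has such a limit. Make a frequency table of distinct transcripts per gene before any filtering. Look for a sudden end at a small or round value, especially with a pile-up, and ask your collaborator about the settings. If the counts trail off to scattered large values, keep every gene.

Otherwise, mark the final histogram bar as open-ended and give the proportion of each class in it. Leave those genes out of both classes when computing means. These means apply only below the limit, and they are not known to be less biased.

With both classes filtered alike, run an expression-stratified permutation Wilcoxon test twice, first omitting the genes at the limit and then giving them a shared top rank. If the answers conflict, say that your conclusion hinges on uncertain counts.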